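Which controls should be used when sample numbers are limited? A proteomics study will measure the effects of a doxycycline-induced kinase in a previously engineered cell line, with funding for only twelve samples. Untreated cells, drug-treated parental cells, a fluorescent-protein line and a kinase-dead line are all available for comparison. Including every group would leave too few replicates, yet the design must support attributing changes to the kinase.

I would run three groups with four biological replicates each.

1. The kinase line with doxycycline is the experimental group.
2. The same line without doxycycline provides a baseline with the same integration sites and selection history.
3. The kinase-dead line with doxycycline controls for the drug, the burden of overexpression and the protein's noncatalytic effects.

Attribute a change to kinase activity when the induced kinase group differs from both controls in the same direction. A doxycycline effect should drop out against the kinase-dead line, and a pre-existing difference between lines should drop out against the untreated cells. The parental and fluorescent-protein groups add little beyond this, so save them for checking hits by western blot.

Before committing samples, confirm by blot that the active and dead proteins reach similar levels, that only the active one increases phosphorylation of a known substrate, and that uninduced expression is negligible. If it is already high, check whether the earlier engineering introduced the Tet-Off activator tTA, which drives the same promoter without doxycycline. In that case, a true uninduced group needs a tTA-free host or an unrelated switch such as cumate. Titrate doxycycline from about 10 to 1,000 ng/mL and use the lowest effective dose in both lines. Around 24 hours is a reasonable start for protein abundance, while phosphoproteomics is better done soon after the kinase appears.

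Two other situations would change my choice. If the lines are separate clones or differ noticeably at baseline, run the active and kinase-dead lines with and without doxycycline in triplicate, and test whether their responses to induction differ. This costs some power but accounts for each line's baseline. If the kinase-dead protein is poorly expressed or acts as a dominant negative, substitute the induced fluorescent-protein line, accepting that you can then attribute changes to kinase expression but not specifically to catalysis.

Grow the replicates on separate days with every group represented each time, and include day in a moderated analysis such as limma at a 5% false discovery rate. Randomize the run order, or fit all twelve into one TMTpro set. Freeze spare pellets from every condition, including the omitted controls, so that follow-up uses matched material.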